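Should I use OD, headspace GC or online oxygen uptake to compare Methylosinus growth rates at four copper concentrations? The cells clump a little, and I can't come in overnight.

Use online oxygen uptake. It covers the nights, is little affected by mild clumping and needs no sampling that would disturb the headspace. Copper also changes internal membrane content in Methylosinus, which can shift the relationship between OD and biomass.

I would set it up like this:

1. Run the four concentrations in at least triplicate. With eight positions, run duplicates twice from independent precultures. If you haven't chosen levels, 0, 1, 5 and 10 µM added copper should span the switch from soluble to particulate methane monooxygenase in OB3b.
2. Acid wash the glassware and add copper from a filtered stock after autoclaving. Grow two passages at each concentration so that you measure adapted cells.
3. Inoculate at an OD600 of about 0.02 to 0.05. Start with 10 to 20 mL in 250 mL flasks at 30 °C and 250 to 300 rpm.
4. Give every flask the same gas, ideally with 1 to 2% CO2 to shorten the lag. Confirm that the instrument is approved for your blend, since roughly 5 to 15% methane in air is flammable and richer exhaust passes through that range as it dilutes.
5. Record every 30 minutes and plot the natural log of oxygen uptake rate against time. The slope of the straight section is the growth rate. Fit at least two doublings, stopping well before any plateau. If your blend has only a few percent oxygen, uptake can start rounding off hours before it levels. Leave that shoulder out, or you will underestimate the growth rate.

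Compare slopes, because copper can change oxygen consumption per gram of cells. That leaves the slope unaffected as long as it stays constant during the fit. At low copper, watch for a bend as the growing culture exhausts its supply, and fit the earlier section. A final protein or dry weight measurement gives you a useful biomass check.

If the online system cannot take methane, use headspace GC on sealed bottles, with an uninoculated leak control and two sets started about 12 hours apart to cover the nights. Keep OD for matching inocula.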